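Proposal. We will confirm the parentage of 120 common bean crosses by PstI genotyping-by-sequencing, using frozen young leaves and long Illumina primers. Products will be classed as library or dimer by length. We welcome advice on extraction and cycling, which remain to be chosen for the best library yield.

Review. Your classification relies on size alone, which merges unrelated products under the expected name. Mouse geneticists meet this when a deleted gene seems still expressed, because a transcribed copy elsewhere gives an identical PCR band. Your overlooked template would be organelle DNA, and you would overcount dimers and adjust the wrong reagent.

Total bean DNA can yield a dominant, dimer-like product near 90 bp, probably through partial priming on mitochondrial DNA. I would therefore suspend the ground leaves in buffer with 0.5% Triton X-100, spin at 200 g for 10 minutes, and discard the released organelle DNA with the supernatant. Extract the pellet, amplify the libraries for about 24 two-step cycles at 95°C and 72°C, and inspect traces before size selection.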